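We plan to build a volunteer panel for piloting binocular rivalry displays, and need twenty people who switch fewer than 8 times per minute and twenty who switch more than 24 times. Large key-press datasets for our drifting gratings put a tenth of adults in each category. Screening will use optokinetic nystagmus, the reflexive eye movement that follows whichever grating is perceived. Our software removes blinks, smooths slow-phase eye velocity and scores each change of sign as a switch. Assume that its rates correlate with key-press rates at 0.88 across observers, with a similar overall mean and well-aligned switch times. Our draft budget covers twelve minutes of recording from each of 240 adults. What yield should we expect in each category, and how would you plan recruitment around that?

A tenth of 240 is 24 per category, which is already tight. Sampling alone would leave you short in at least one group about three times in ten. But that calculation also assumes that eye-movement rates spread as widely as key-press rates. Neither a similar mean nor a correlation of 0.88 tells us that, since you could halve everyone's distance from the mean and preserve both.

Could your software compress the range? In a slow switcher, leftover saccades, blink edges and velocity hovering near zero can add false sign changes. In a fast switcher, smoothing can erase brief dominance periods. Slow people move up, fast people move down, and the mean barely changes. The switches that both methods detect would still align well.

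The opposing account is that independent noise widens the distribution, or that the eyes catch brief reversals that fingers miss. That is possible, but smoothing works against those brief events, and just two false switches per minute disqualify someone whose true rate is six. I think compression is more likely, though its size is unknown.

For scale, your cutoffs sit about 1.28 standard deviations from the center in a rough normal approximation. If the spread shrinks by a quarter, they move to 1.7, leaving a little over 4 percent in each tail. Skew could make the two yields unequal.

Screening twice as many people would compensate, but it would waste good candidates. The strong correlation means their ranking should be largely preserved. Under the same approximation, the outer fifth of eye-movement scores contains nearly nine in ten of the corresponding key-press extremes.

So with fixed cutoffs on the software's scores, I would tentatively expect about ten per category from 240, and would not budget on 24. Plan to screen about 300, shortlist the slowest and fastest fifths by rank, and apply your thresholds in a short key-press session, working inward from the extremes. That should make roughly 26 eligible people available per group, and you can stop once each has twenty.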